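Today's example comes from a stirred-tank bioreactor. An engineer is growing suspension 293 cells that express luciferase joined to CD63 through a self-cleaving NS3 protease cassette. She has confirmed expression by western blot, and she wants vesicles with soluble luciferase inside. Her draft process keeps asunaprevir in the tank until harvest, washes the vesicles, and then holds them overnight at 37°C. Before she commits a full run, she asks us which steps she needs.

She should drop both the drug and the warm hold. You might think the protease must wait until sorting is over, but it appears slow enough that some intact fusion enters budding vesicles and releases its cargo there. Inhibit it, and the cargo stays almost entirely tethered after washing. Even three days of warmth won't help. So run drug-free, harvest at 48 hours and purify cold. The evidence is thin and concerns Cre, so have her blot vesicles from small cultures with and without 3 µM asunaprevir, comparing free luciferase per particle.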